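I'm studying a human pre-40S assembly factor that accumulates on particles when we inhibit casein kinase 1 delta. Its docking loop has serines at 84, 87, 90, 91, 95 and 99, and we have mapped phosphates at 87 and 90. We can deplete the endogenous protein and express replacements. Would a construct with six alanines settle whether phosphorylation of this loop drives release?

Not alone, because six substitutions could weaken docking enough to let the factor leave unphosphorylated and appear normal. In the same batch, make alanine mutants of 84/87/90, which has the kinase's preferred spacing, plus 84/87, 87/90, 84/87/90/91 and 91/95/99. Include glutamates at 84/87/90.

Compare growth and gradients with wild type, and follow the most retained mutant into rRNA processing assays. If a subset sticks while the full mutant does not, test whether the latter still leaves during kinase inhibition. This bypass explanation has little precedent and needs that direct check.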